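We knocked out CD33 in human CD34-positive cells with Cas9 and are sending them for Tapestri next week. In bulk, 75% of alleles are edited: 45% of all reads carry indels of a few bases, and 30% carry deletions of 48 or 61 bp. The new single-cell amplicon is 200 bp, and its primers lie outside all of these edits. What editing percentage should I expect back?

Plan for about 45%, your small-indel frequency. Flanking primers do not guarantee detection, since droplet sequencing can substantially undercount deletions longer than about 40 bp in an amplicon this short. Yours leave only 152 and 139 bp. Multiply bulk editing by the share of edits that are not long deletions: 0.75 × 0.60 = 0.45. This predicts what gets reported, and your cells are no less edited for it. The estimate is only lightly supported, so compare deletion sizes from both assays on a shared sample, and return to 75% if both deletions are fully recovered.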